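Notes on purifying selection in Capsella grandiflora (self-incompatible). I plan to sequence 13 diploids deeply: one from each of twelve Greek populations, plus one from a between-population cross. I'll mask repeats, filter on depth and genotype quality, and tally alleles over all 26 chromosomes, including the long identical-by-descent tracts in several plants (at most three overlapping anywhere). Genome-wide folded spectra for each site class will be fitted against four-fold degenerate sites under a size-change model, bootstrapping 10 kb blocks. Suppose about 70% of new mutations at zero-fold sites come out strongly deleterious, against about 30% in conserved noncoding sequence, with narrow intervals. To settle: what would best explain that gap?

If this gap proved wrong despite clean filters and narrow intervals, I would look first at the identical-by-descent tracts. They pass quality checks while counting one chromosome twice, and bootstrapping preserves that bias. At worst, though, you have 23 independent chromosomes among 26, so roughly 13% of singletons become doubletons locally, and fewer genome-wide. Your four-fold reference shares that distortion. The strongly deleterious fraction also depends largely on how much polymorphism is missing altogether, which barely changes. A shift of a few points is conceivable, but forty is not.

The other unseen step is assuming that four-fold sites represent neutral diversity around noncoding elements, where mutation rates and linked selection may differ. Closing the gap would require the noncoding baseline to be off roughly twofold, which is unlikely as a genome-wide average.

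The best explanation is a real difference in fitness effects. Every zero-fold mutation changes the encoded protein, often damaging folding or function. Conserved noncoding elements contain degenerate motifs, tolerant positions and redundant binding sites, so more of their mutations are mildly deleterious or neutral. Even modest selection can conserve them in a large outcrossing population. You can report that strong purifying selection is considerably more common at zero-fold sites.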